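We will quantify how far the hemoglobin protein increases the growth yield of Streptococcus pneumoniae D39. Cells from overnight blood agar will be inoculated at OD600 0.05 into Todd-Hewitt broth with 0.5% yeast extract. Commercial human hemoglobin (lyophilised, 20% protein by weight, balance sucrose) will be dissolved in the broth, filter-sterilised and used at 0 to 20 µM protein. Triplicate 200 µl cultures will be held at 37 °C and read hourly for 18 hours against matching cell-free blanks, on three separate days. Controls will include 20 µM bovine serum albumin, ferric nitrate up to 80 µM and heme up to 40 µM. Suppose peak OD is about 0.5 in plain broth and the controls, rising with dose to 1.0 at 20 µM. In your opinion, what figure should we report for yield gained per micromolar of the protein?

The arithmetic gives 0.5 OD units over 20 µM, or 0.025 per µM, but it is worth working out what else arrives with each dose. Taking hemoglobin as a 64.5 kDa tetramer, 20 µM is about 1.3 g/L of protein. Your powder contains four times as much sucrose as protein, so you are also adding about 5.2 g/L of sucrose, or 15 mM, which passes straight through the filter.

D39 takes up and ferments sucrose, and standard Todd-Hewitt broth supplies only about 2 g/L of glucose. Your top dose would therefore more than triple the nominal sugar supply of an organism that gets its energy by fermentation. Even if your molarity refers to subunits, you would be adding about 1.3 g/L. Acid accumulation may limit how much is used, but there is enough to plausibly account for the whole doubling, and it rises in exact proportion to the protein.

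Your controls don't separate these explanations. Albumin, ferric nitrate and heme all lack sucrose, so they would stay near 0.5 whether the active ingredient were sugar or hemoglobin. The cell-free blanks correct for the added colour, but cannot reveal a nutrient effect.

I would not report any figure per micromolar of protein from this experiment. The 0.025 OD per µM describes the hemoglobin and sucrose mixture, assuming a linear response, and probably overstates the protein's contribution considerably. That contribution could be near zero. Run sucrose alone at each matching concentration, alongside hemoglobin that has been desalted or dialysed and then remeasured, or a sugar-free preparation. I expect sucrose alone to reproduce much or all of the gain. The figure to report is the slope of peak OD against protein concentration with sucrose removed or held constant in every well, stating whether the molarity means tetramer or heme.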